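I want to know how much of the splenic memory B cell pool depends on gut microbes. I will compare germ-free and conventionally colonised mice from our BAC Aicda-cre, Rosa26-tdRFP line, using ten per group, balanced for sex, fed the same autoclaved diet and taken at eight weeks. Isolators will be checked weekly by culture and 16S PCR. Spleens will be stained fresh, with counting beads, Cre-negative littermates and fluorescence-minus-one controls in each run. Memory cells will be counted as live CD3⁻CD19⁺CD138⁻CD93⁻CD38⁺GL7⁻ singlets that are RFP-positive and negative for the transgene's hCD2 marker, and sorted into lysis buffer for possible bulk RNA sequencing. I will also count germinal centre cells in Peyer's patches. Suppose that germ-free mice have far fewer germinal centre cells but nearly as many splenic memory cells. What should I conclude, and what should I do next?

Similar counts would show that the number of resting, RFP-labelled B cells depends little on live microbes. Calling them memory is a further step. After immunisation, a wave of antigen-driven labelling makes that reasonable, but my mice are young and unimmunised, so other routes could supply much of the total. Brief Aicda expression during development, or stray BAC activity, would mark a cell permanently. A naive cell marked this way would be CD38⁺, GL7⁻ and hCD2⁻, and would pass my whole gate, as could labelled marginal zone or B-1 cells. Such a background in both groups could hide a large loss of real memory, though reports of developmental marking are mixed and I cannot yet tell its extent in my mice.

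Cre-negative littermates and fluorescence-minus-one controls cannot expose this, because the RFP would be real. Contamination is unlikely given weekly testing and the depleted Peyer's patch germinal centres, and beads remove the ambiguity of percentages. Food, dead microbes in the diet and self antigens could sustain true memory, but that explanation only matters once I know these cells have responded to something.

I will conclude only that the labelled pool is largely preserved, and use the sorted lysates for heavy-chain repertoire sequencing with molecular identifiers before any bulk transcriptome, comparing mutation, isotype and clonal expansion per mouse. In the existing flow files, I will also check RFP among CD93⁺ transitional cells, where a frequency approaching that in mature B cells would point to developmental marking. Comparable mutated, expanded clones in both groups would support memory that forms without live microbes. If germ-free cells are mostly diverse, unmutated IgM and IgD while colonised mice carry mutated clones, the equal totals conceal a microbe-dependent component, and the remainder stays unproven as memory.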